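Gas chromatography with mass spectrometry is used to measure the drug precursor taxadiene in engineered leaves. However, an enzyme added to boost yield raises a native compound with nearly the same retention time and the same main ions, creating a false gain.

In beer from fungus-infected malt, an infection marker has exactly the mass of a familiar plant compound, but one oxygen sits elsewhere. Only fragments and comparison with a standard expose the difference. Both measurements give two substances one name.

**Exercise**

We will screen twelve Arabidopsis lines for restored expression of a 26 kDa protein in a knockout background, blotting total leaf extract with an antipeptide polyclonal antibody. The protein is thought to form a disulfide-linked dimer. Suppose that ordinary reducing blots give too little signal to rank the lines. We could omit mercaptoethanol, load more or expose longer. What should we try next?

**Solution**

Omitting reductant would make us score a new position, with only size to identify it. Anything else detected there would inflate the score. The 52 kDa dimer corresponds to taxadiene or the familiar compound, and the Rubisco large subunit (RbcL) to the unrecognised substance. Silent lines could pass as expressers.

Limited evidence shows that nonspecific signal at RbcL can rise without reductant, for unknown reasons. A band near 50 kDa appearing only then should be suspected as RbcL before it is called a dimer.

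Keep the reductant, which gives less background, and try longer exposure or more extract. If you do test unreduced samples, include the untransformed knockout, also unreduced, and overlay a total-protein stain. Do not rank lines by a band that the knockout shares.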